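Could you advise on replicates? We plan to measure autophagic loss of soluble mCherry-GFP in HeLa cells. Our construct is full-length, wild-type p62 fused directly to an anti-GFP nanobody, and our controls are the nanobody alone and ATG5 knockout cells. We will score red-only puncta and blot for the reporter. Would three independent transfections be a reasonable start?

Yes, provided that the design can capture dispersed cargo, which I checked because you are combining a nanobody with a receptor that must self-assemble. A binder can break up its partner's oligomers even from a distant site. One nanobody against p62's UBA domain does so, by an unknown mechanism, and its degrader works only when the cargo is densely assembled. Replication would never rescue that on a soluble reporter.

That problem requires a binder acting on p62, however, and yours binds GFP. You supply p62 as a direct fusion, an arrangement that does degrade soluble reporters. Go ahead with three transfections on separate days, with your controls in each. Average the puncta counts within each transfection, normalize each blot to its nanobody-only control, and treat the transfection as the unit of analysis.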